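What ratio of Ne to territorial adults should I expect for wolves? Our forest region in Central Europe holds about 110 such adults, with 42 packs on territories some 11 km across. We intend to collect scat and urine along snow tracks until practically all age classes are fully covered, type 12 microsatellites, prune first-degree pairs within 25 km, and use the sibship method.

Best answer: Put two of your numbers side by side: the pruning distance is over twice the width of a social unit. Whenever data cleaning reaches across units, it risks deleting part of the pattern being measured, and the result then reflects the cleaning as well as the population.

You want to remove youngsters living at home, but may also delete relatives who have founded packs nearby. A reasonable ratio would be a little under 0.4, or an Ne around 42. Your settings could give something nearer 25, a ratio just over 0.2, which you might misread as a few pairs monopolising reproduction. That direction doesn't follow from sibship theory, which predicts a rise as siblings are removed. It is an unexplained behaviour of near-complete wolf samples with few markers, and both ratios rest on slim evidence.

Since pruning beyond a territory can substantially lower Ne, bring your distance down to about 11 km. Run a smaller and a larger distance as well, and list the sample size beside each estimate. Then see which agrees with a demographic Ne. Without records of lifetime breeding success, your 42 packs will do as a rough benchmark.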